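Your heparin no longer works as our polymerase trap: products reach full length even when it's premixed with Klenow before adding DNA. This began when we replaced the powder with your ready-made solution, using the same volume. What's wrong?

Most likely the ready-made solution is more dilute than the stock you made from powder, so the same volume delivers too little heparin. Failure even after premixing with Klenow fits this, because an adequate trap should block nearly all extension in that order of addition.

Please compare the concentration on the label with your old recipe, paying attention to units. Solutions are often specified in units per mL, whereas powder stocks are usually made in mg/mL. At roughly 180 to 200 units per mg, 1,000 units/mL is only about 5 mg/mL, a tenth of the strength of a 50 mg/mL stock. The powder's certificate of analysis should give the exact conversion for your old material. If they differ, match the previous final concentration and reduce the water accordingly. Allow for any saline or preservative in the solution, since extra salt weakens Klenow's binding to DNA.

If the concentrations already match, check that the solution is unfractionated heparin sodium. Low molecular weight heparin can compete less effectively, and anticoagulant units do not directly measure trapping ability.

The quickest test is to repeat your premix control with a threefold dilution series, covering about 0.01 to 2 mg/mL final as far as the stock allows. Keep Klenow and DNA at their usual concentrations, and include a lane without heparin and one with the old powder if any remains. Choose the lowest concentration that blocks extension over your longest reaction time. Then confirm that Klenow prebound to DNA still extends when heparin and dNTPs are added together. If the old powder also fails, check whether the enzyme concentration or reaction buffer has changed.

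Should the solution be too dilute to fit in your reaction, return to powder, or use a 100-fold or greater excess of unlabelled primed DNA as the trap. If it fails at the same mass concentration at which the powder works, send us the lot number and gel image so we can investigate.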